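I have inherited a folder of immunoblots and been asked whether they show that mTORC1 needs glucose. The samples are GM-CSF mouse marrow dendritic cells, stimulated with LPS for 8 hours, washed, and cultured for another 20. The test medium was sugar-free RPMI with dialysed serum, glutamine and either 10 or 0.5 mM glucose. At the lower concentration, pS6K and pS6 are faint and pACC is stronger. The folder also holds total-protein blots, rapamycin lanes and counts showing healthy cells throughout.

S6K phosphorylation can respond to glucose through the cell's energy supply, because an ATP shortage activates AMPK, which inhibits mTORC1. That is why I would hesitate if glucose had been exchanged for galactose. Activated dendritic cells then stop producing nitric oxide and make up their ATP by respiration, so mTORC1 stays active and appears not to need glucose.

Looking at this recipe, though, I see that glucose was simply reduced and no sugar took its place. There is no galactose to mask anything, so I can read the comparison in the ordinary way.

I will divide each phospho-band by its total protein, compare 0.5 with 10 mM within each marrow preparation, and use the rapamycin lane as the floor for mTORC1 activity. The stronger pACC fits AMPK activation, and the counts argue against cell death as the reason for the faint bands.

Provided the preparations agree, I will report that sustained mTORC1 activity depends on glucose in these cultures at this time point. I do not need to request another condition.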